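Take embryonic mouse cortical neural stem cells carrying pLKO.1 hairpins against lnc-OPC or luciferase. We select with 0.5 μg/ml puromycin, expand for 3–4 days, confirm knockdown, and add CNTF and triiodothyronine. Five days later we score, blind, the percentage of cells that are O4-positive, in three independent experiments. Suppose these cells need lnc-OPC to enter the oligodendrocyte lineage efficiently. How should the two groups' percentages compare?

I'm measuring the share of cells that become O4-positive, so I want to know whether anything besides lineage entry could move that share appreciably.

Could the hairpin simply slow stem cell proliferation? As a rough illustration, if controls double every 24 hours and knockdown cells every 36, four days of expansion gives about 16-fold against 6-fold growth. That is a substantial difference in yield, but it shrinks the numerator and denominator together. To halve the O4 percentage, slower growth would have to fall selectively on oligodendrocyte precursors, costing them roughly one doubling relative to the other cells, or leave the cultures sparse enough to alter differentiation. Nothing here points to such selectivity, and division generally slows under differentiation conditions. Starting both groups at the same density deals with most of the rest, and the total cell counts I collect while scoring would reveal a gross imbalance. Both groups also experience the vector, a hairpin and puromycin, so those burdens are shared.

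Next I ask whether the timing works. The experiment runs about eight or nine days after selection, and a transient knockdown might fade over that span, but integrated pLKO.1 keeps producing hairpin and isn't diluted by division. O4 typically appears within roughly three to five days of induction, so day five is reasonable. CNTF also promotes astrocytes, and I would guess that controls reach only around 10 to 30 percent O4-positive. That is far from a ceiling and still leaves room to see a fall.

If these cells need lnc-OPC to enter the lineage efficiently, I expect a lower percentage of O4-positive cells with the lnc-OPC hairpins than with the luciferase hairpin. The size of the drop will depend on the depth of knockdown, and I would expect some positive cells to remain.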